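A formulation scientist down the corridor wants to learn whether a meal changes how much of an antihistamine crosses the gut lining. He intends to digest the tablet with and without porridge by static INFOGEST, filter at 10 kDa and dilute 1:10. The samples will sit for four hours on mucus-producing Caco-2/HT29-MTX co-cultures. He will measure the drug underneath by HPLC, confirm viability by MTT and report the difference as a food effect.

He could report a food effect that is really a difference in leakiness. On plain Caco-2 monolayers, food digests prepared this way bring down transepithelial resistance within two to four hours, and MTT tends to miss it. Filtering at 3 kDa gives better protection there. Laboratories do not all find the same thing, however, and performance in mucus co-cultures is unsettled, so he needs to check his own system.

I would make 3 kDa at 1:10 his starting method and run 10 kDa beside it in a replicated pilot, including a water digest. He should assay the drug before and after filtration, with and without porridge, since different losses could also imitate a food effect.

Resistance should be read initially, at the midpoint and at the finish. Each later value is divided by the well's initial one, and then by the matching ratio from identically washed medium-only inserts. Passing means that both, along with viability, reach 80% of control.

If both filters fail, he should dilute further and retest. He may keep 10 kDa if it passes for all samples, and should use 3 kDa if only that does.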